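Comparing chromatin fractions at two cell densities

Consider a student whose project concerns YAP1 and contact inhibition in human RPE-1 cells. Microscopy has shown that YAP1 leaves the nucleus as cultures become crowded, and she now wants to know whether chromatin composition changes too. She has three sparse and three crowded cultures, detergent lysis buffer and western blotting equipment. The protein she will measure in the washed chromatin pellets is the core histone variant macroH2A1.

The choice of preparation depends on how the target is held. Weakly or indirectly bound regulators such as YAP1 can escape during native extraction. Ordinary fractionation, verified by immunofluorescence, usually serves for their localization. When visibly nuclear YAP1 blots as soluble, or its chromatin association must withstand harsh washes, intact cells are first treated with the cleavable crosslinker DSP. The extent of loss differs unaccountably between laboratories and should be checked locally.

Here the target is macroH2A1, which is built into nucleosomes. It stays with DNA through ordinary washes, so the student proceeds without crosslinking.

1. Rinse the cultures with cold PBS, collect the cells and take equal numbers from each.
2. Lyse on ice for about 8 minutes in 10 mM HEPES pH 7.9, 10 mM KCl, 1.5 mM MgCl₂, 0.34 M sucrose, 10% glycerol and 0.1% Triton X-100, with protease inhibitors.
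3. Collect the nuclei at 1,300 × g for 5 minutes at 4°C. Save the supernatant and wash once in the same buffer without detergent.
4. Incubate the nuclei on ice for 30 minutes in 3 mM EDTA and 0.2 mM EGTA with protease inhibitors.
5. Pellet the chromatin at 1,700 × g for 5 minutes, save the soluble material and wash once more.
6. Sonicate the pellet in reducing sample buffer, heat it and blot equal cell equivalents of all fractions for macroH2A1, H3 and tubulin.

The histones should appear in the pellet and tubulin mainly in the soluble material. Using exposures within the linear range, she divides the macroH2A1 signal by H3 and compares the ratios across replicate cultures. H3 is a suitable reference because both proteins are recovered in nucleosomes. A reproducible change can therefore be read in the usual way, as a change in the macroH2A1 content of chromatin.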